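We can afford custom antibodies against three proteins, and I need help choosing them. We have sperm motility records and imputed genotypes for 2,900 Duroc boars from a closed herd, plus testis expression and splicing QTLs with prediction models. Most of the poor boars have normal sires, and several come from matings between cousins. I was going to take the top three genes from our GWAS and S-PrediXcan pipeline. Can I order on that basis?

Check for recessive loci first, because your pedigrees suggest them and additive testing can miss their genes. Rerun the mixed-model GWAS with reference homozygotes, heterozygotes and alternate homozygotes coded 1/0/0, then 0/0/1. Keep each variant's result with the smaller P value, reversing the sign for 1/0/0. Where these peaks beat the additive ones, feed the unthresholded recessive statistics into both S-PrediXcan and colocalization, for expression and splicing. Your dosage-trained models remain usable, since an allele can shift RNA additively while harming only homozygotes. Gene P values are approximate, so order antibodies only for significant genes with PP.H4 above 0.8.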